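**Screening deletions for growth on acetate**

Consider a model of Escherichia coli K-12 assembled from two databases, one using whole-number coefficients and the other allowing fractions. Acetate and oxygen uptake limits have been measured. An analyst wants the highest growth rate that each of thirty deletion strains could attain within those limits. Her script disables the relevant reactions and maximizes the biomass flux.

Coefficient conventions matter when an objective sums over fluxes, as in linear or quadratic minimization of metabolic adjustment. Rescaling a reaction then changes its weight, which can alter even predicted lethality, and distances should instead be measured in metabolite turnover.

Here the objective is a single flux. Rescaling other reactions, along with their bounds, leaves the attainable growth rates untouched, so ordinary flux balance analysis is appropriate. The analyst should run her script as written, maximizing biomass under steady-state mass balance, the bounds and each deletion, and report each optimum as that strain's growth ceiling.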